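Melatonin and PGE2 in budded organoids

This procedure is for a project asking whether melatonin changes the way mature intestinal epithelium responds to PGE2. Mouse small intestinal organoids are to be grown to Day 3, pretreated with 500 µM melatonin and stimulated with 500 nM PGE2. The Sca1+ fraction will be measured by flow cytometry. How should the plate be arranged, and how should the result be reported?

1. Keep the Day 3 schedule. Late dosing misleads when the aim is to discover whether a compound can enhance PGE2 at all, because melatonin enhances on Day 1 and not on Day 3. This project asks about mature epithelium, so a late negative is a valid answer, whatever causes it.

2. Prepare vehicle, melatonin, PGE2 and combination wells from one passage, and harvest them together. The strength of the PGE2 response depends on culture age, so the controls must match.

3. Confirm that PGE2 raises the Sca1+ fraction above vehicle. It is active in established organoids, and this shows that induction and staining have worked.

4. Calculate each treatment's increase over vehicle. Enhancement requires the combined increase to exceed the sum of the two single increases, since anything up to that sum could be simple addition.

5. Repeat in three independent cultures to check consistency. Expect no enhancement at this age. If that is what you find, report it as the result for established organoids at this dose, without adding an earlier arm.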